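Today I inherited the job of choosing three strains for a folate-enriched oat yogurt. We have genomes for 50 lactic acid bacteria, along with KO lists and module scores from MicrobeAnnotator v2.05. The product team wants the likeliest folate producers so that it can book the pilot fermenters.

My ranking could reward false genes, because this annotator accepts any match to a KOfam profile without a bit score threshold. I will first strike those KOs, using our release's metadata, and reinstate only hits scoring at least as well as the profile's weakest founding sequence. To recover divergent enzymes, I will take each unannotated protein's unfiltered hits, keep those reaching half their threshold with e-values of 1e-5 or less, and assign a KO only if they are unanimous. I can pick strains once I have recalculated completeness.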